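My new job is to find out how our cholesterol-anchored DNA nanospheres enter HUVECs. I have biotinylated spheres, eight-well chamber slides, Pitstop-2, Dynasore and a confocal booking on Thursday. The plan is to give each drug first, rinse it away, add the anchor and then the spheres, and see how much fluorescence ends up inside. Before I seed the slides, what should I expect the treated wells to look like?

Above all, I need to measure what is on the outside of the cells, and count those cells, alongside uptake. It is tempting to picture blocked spheres piling up at the membrane. But in HUVECs treated in this order, both drugs lower surface and internal signal together, and cholesterol anchoring doesn't prevent it. Nobody knows why. The cells might bind less, or each image might hold fewer or smaller cells. So I should expect dimmer interiors, and that alone won't show blocked entry.

I'll give 10 µM Pitstop-2, 120 µM Dynasore or vehicle in basal medium for 30 minutes at 37 °C. Then I'll wash, add anchor, wash again and leave the spheres on for 30 minutes at 37 °C. Every chamber gets the same buffer, since buffer affects both binding and uptake.

After washing, I'll fix in 4% paraformaldehyde, wash, and label the outside spheres with streptavidin-AF488 for 30 minutes. Four PBS washes come next, then 15 minutes in 0.5% Triton-X, then 30 minutes of streptavidin-AF647 for the inside spheres. Both stains go in PBS with 1% BSA. I need a nuclear stain too.

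I'll work out each signal per cell and per cell area, setting AF488 against vehicle AF488 and AF647 against vehicle AF647, because the two dyes don't share a scale. If the monolayer is sparse or shrunken, I'll repeat with less drug or softer rinses.

Should the cells be healthy and the surface signal hold or rise, I can read lower uptake in the ordinary way. If it drops on healthy cells, I'll first try diluting spheres or anchor on vehicle cells until their surfaces match. I'll call only the remaining uptake gap impaired entry, and name no pathway if there is none. I'll seed an extra slide for those dilutions.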